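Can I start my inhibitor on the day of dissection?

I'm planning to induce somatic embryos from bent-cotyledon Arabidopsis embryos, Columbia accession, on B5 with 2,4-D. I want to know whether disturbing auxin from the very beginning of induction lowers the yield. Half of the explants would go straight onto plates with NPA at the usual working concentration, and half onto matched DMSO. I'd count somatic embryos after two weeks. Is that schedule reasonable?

Yes, start at dissection. The schedule causes trouble with yucasin, the auxin biosynthesis inhibitor. Embryos like yours all die when plated directly on that compound, so the resulting zero can be mistaken for a specific block of embryogenesis. In that situation, a day without the inhibitor is the first remedy to try.

You are using NPA, which inhibits auxin transport, and these embryos tolerate it from the moment they are dissected. There is no reason to delay it. Waiting would also leave the first day of induction untreated, and that day is part of what you want to test.

Divide a single batch between the two media, keep the DMSO concentration equal, and handle the plates alike. At two weeks, note how many explants are alive and growing, as you would in any culture experiment, and record how many bear somatic embryos and how many embryos each has. Fewer embryos on growing NPA explants than on the controls means that the treatment reduced embryo formation. Go ahead and plate directly.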